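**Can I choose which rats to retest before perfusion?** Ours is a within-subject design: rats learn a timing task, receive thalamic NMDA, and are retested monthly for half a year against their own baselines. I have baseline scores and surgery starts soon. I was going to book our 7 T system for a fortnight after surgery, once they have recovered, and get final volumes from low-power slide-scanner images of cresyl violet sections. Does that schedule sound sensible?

**Best answer:** Move the booking to one hour after infusion. By a fortnight the T2 hyperintensity will have vanished, whereas at an hour it is sharply outlined and at its greatest extent. Vehicle hardly produces any, so a substantial patch around a correctly placed tip indicates success, and a tiny one suggests failure.

Collect T2-weighted turbo-RARE slices and multiply total bright area by slice spacing. Use this only for choosing animals. It averages some five times the permanent lesion, with too much scatter to convert.

I would also give the slide scanner NeuN sections. Glia take up cresyl violet and disguise the edge, so overview tracing recovers only around half the damage, and your six-month survival will make that worse. Cut at 40 µm, take every fourth section from a random start, and outline everything lacking neurons, including scar. Volume is total area × 0.16 mm.

Not every lab sees the same pattern, and weaker magnets or smaller doses may need a later scan. Take a few NMDA and vehicle rats through to histology first, and derive your threshold from them.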